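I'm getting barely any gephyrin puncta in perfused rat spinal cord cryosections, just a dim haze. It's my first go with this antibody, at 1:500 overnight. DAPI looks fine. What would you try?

My best bet is that fixation has masked the gephyrin, which sits in a dense postsynaptic scaffold. Try 10 mM citrate, pH 6, at 90 to 95°C for 15 minutes, using well-dried sections on charged slides. If that fails, try pepsin at 0.2 mg/ml in 0.2 M HCl for 5 to 10 minutes at 37°C.

The antibody could also be too dilute, so compare 1:200 and 1:500, with and without retrieval, in 0.3% Triton. Include a no-primary control, and use a rat-adsorbed secondary if your primary is mouse. Look around ventral horn motor neurons with a 63x oil confocal objective, since puncta blur into haze at low power.

Should everything stay dim, switch to fresh-frozen sections fixed for 5 to 10 minutes in 4% PFA.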